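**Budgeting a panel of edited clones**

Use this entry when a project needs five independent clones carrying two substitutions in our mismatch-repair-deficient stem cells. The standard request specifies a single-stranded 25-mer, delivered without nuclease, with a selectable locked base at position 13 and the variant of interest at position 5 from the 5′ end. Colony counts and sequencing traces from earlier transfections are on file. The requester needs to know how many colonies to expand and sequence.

1. Specify phosphorothioates at linkages 5–6, 6–7 and 7–8 before budgeting. Otherwise, internal cleavage usually discards the variant, and five clones take about eighty colonies.
2. Keep that block directly beside the variant. Terminal protection gains nothing, and moving it inward can halve retention.
3. Pilot protected and unprotected oligos, measuring colony yield and the double-edited fraction p, because evidence covers only one locus and position.
4. Choose n so that Binomial(n, p) reaches five with 95% probability. Ten colonies suffice when p is at least 0.7. Keep spares against losses.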